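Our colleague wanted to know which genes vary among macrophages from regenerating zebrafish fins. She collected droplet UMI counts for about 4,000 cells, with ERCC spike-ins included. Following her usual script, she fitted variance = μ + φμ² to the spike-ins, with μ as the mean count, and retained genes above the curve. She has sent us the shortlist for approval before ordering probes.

Most analysts would reach for the spike-in fit first, since synthetic RNA has no biology. In droplets, however, ERCCs can fluctuate much more than endogenous RNA, whose technical noise is nearly Poisson once depth is allowed for. An unwarranted φ of 0.1 doubles the baseline at ten UMIs per cell, so her list may be missing abundant genes. Refitting to the fish genes would count real heterogeneity as noise.

Before ordering, she should delete the ERCC rows and recompute the totals N_i for her n cells. From each gene's counts k_i, she should obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Sampling alone gives V/M near one. Ratios from repeated Poisson(N_i × M) draws will supply a threshold with a controlled false discovery rate. Probes should go to genes with large ratios that also clear 1 + 0.01μ, which allows for slight residual noise.

Support for this baseline is limited and not unanimous, so we ask for a log-log plot of V against M. Faint genes should hug the diagonal. An upward departure among abundant genes is expected and should be left alone.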